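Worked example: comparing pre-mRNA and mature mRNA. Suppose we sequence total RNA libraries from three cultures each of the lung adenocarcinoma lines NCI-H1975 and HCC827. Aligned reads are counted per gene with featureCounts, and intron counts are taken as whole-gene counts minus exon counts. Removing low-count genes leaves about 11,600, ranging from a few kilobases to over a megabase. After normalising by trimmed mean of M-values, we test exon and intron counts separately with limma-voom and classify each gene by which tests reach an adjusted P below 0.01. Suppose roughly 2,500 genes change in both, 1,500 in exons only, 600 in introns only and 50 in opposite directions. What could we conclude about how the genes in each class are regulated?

The tempting reading is that changes in both counts mean altered transcription, exon-only changes mean altered stability, and intron-only changes mean altered processing. That assumes the two tests have similar power, and here they often won't.

Intron counts depend on intron length as well as precursor abundance, and your genes span more than a hundredfold in length. A compact gene might yield roughly ten intron reads against a thousand exon reads, so a purely transcriptional twofold change would appear as exon-only. A long, modestly expressed gene can have more intron than exon reads and appear as intron-only. Neither TMM nor voom restores the missing information, and with three cultures and a 0.01 cutoff this could account for much of both classes. Even at equal depth, one test passing while the other fails doesn't show that the effects differ.

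You can reasonably treat the 2,500 concordant genes as mainly reflecting transcription or copy number differences, but you cannot assign mechanisms to the 1,500 or the 600. Expect the former to be enriched for short introns and the latter for long ones. The 50 opposing genes are the best post-transcriptional candidates, once you exclude overlapping transcripts. Plot class against intron length and counts, then test the exon-minus-intron fold change directly with a cell line by feature interaction.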